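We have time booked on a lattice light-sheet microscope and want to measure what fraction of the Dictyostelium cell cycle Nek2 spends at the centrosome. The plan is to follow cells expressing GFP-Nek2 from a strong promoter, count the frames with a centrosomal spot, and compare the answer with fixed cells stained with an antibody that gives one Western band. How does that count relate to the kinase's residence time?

On any microscope, a spot reports bound label. Binding depends on supply, so fusion signal equals native binding plus any binding driven by excess. Staining equals target plus any cross-reacting protein, which one band cannot exclude. Both extra terms add signal, so agreement cannot establish timing.

In Dictyostelium, overexpressed Nek2 is centrosomal throughout the cycle, while a knock-in is detectable there only around mitosis. Native supply removes the excess term, and a genetic tag removes the antibody term. Therefore count frames from an endogenous-promoter mNeonGreen knock-in, using tandem Neon if it is dim, and report the fraction with detectable signal.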